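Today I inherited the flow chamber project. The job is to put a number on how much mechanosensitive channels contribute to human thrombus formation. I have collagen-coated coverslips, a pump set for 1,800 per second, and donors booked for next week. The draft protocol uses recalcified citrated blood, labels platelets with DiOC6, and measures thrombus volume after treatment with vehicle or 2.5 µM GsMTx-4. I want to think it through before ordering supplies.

My main problem is that this dose of GsMTx-4 also takes about 40% off P2X1 calcium responses. Ectonucleotidases keep that ATP-gated channel working in whole blood, and it helps build thrombi. With only two arms, I could count lost P2X1 activity as mechanosensing. I need P2X1 fully blocked on both sides, so I will order NF449.

First, I will load washed platelets with Fura-2, supplying external calcium and 0.32 U/mL apyrase to prevent desensitisation. The response to 10 µM α,β-methylene ATP must disappear with 1 µM NF449. I will try our GsMTx-4 in that assay too.

Second, I will split every donation four ways with matched solvent: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and both (NG). Thirty seconds of GsMTx-4 pretreatment should suffice.

Third, I will measure volumes and make the comparison that matters, NG against N. For each donor, 100 × (1 − NG/N) tells me the percentage sensitive to GsMTx-4 without P2X1. I will also report 100 × (N − NG)/C, naming each denominator. I cannot call the gap from the simple estimate purely off-target, because the pathways may overlap and NF449 leaves less thrombus to inhibit.

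Fourth, I will inspect N against C. I expect to lose about a third, though the evidence for that size is thin and comes from PPACK-anticoagulated blood. Ours is citrated, so if N matches C, I must check for desensitised P2X1 or failed antagonist.

Finally, I will check shear dependence using collagen-induced aggregation in stirred suspensions, which GsMTx-4 should leave intact.

If NG falls below N, I can report a P2X1-independent, GsMTx-4-sensitive component. Piezo1 is the likeliest explanation, but I would need genetic evidence to claim it.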